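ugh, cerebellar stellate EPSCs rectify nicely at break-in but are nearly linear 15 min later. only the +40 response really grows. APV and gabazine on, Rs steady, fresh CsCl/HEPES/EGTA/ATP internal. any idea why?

You're most likely washing out endogenous polyamines, since your internal has no spermine. Calcium-permeable AMPA receptors in stellate cells rectify because intracellular polyamines block them at positive voltages. These small cells dialyse quickly, so the +40 mV response grows while the inward current barely changes.

Add 100 µM spermine to the internal. Make a 10 to 100 mM stock of spermine tetrahydrochloride in water, freeze single-use aliquots in plastic, and add it on the day. Interleave cells with and without it, tracking amplitudes at −60 and +40 mV for 20 minutes. If rectification holds only with spermine, you have your answer.

If it still drifts, I'd check these in order:

1. There may be too little free spermine. ATP binds much of it and old stocks can degrade, so try a fresh stock, then 200 to 300 µM. Keep both ATP and spermine constant across experiments, because the rectification index depends on them.
2. Some NMDA current may be escaping the APV, especially with strong stimulation or trains. Subtract the early +40 mV trace from the late one. A fast difference current fits AMPA receptor unblock, whereas a slow tail calls for fresh 50 to 100 µM D-APV and weaker stimulation.
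3. The synapses may really be changing. Stellate cells can switch to GluA2-containing receptors after repetitive activity, although that usually shrinks the inward EPSC too. Use single stimuli at about 0.1 Hz and apply 50 to 100 µM NASPM late in the recording. Strong block at −60 mV despite a linear curve means the calcium-permeable receptors are still there. Keep stimulating during wash-in, as the block is use dependent.

Once spermine is in, measure rectification at a fixed time, say ten minutes after break-in, and check the reversal potential so that voltage drift doesn't bias the ratio. In the cells you already have, the inward currents should still be usable, but the late rectification values won't tell you about subunit composition. Washout can also enlarge inward EPSCs and mask potentiation. That may not apply to your cells, so compare their late amplitudes with those at break-in before using them.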